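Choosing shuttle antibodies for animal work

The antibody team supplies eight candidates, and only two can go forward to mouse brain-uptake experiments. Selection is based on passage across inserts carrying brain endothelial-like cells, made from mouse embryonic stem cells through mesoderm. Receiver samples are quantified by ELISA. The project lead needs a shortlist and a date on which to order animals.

1. Schedule the shortlist after a day 7–8 assay and its ELISA. These cells need about a week to tighten. At 48 hours, the usual human iPSC timing, leakage can make poor shuttles resemble good ones.
2. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, since laminin-511 roughly halves resistance. Seed 1 × 10⁶ cells/cm².
3. Feed daily, maintaining 10 µM retinoic acid, because the barrier stays weak without it.
4. Track (resistance − blank) × area. Low readings on days 2–3 are normal. Assay on the plateau within days 5–10, using inserts of at least 300 Ω·cm². The timing comes from one line, so trust your own curve.
5. Calculate Papp = receiver accumulation rate/(area × donor concentration), then correct for the filter with 1/Pe = 1/Papp − 1/Pblank.
6. Shortlist only candidates that clearly exceed a non-transported antibody, which reveals background passage. Order animals then, treating the ranking as provisional until confirmed in vivo.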